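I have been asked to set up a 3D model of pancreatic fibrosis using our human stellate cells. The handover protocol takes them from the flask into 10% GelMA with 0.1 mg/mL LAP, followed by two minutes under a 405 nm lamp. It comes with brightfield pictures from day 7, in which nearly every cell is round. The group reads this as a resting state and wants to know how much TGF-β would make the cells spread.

Normally I would titrate TGF-β, but that assumes these cells are alive. LAP and light together can kill stellate cells even at supposedly gentle doses, probably through radicals, so I need a live/dead stain first. For the next gels, I will give the cells 5 mM N-acetylcysteine for two hours just before harvest, then wash three times with PBS, since antioxidant in the mixture can hinder gelation. Protection is partial, but by day 7 I should see better survival than in untreated controls, along with networks of star-shaped cells.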